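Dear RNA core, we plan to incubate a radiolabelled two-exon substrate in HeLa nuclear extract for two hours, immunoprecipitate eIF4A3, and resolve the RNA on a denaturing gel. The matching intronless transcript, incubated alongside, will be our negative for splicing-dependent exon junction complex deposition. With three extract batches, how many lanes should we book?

The count turns on whether your negative is adequate. A comparator with activity of its own can shrink an effect, much as a supposedly inactive DNA strand can, at high doses, dampen immune responses and make a real blocker look feeble. In cells, eIF4A3 and Casc3 can bind intronless mRNAs, so treating those as background may understate enrichment. Labs differ on this, which is why cellular references need checking against a control immunoprecipitation and depletion.

That error requires the intronless RNA to stand for no binding at all. Yours is an in vitro splicing assay, where it stands for the same RNA without splicing, and that is its proper use.

Book twelve lanes plus markers: two substrates, each as input and precipitate, for three batches. Express recovery relative to input, and compare the spliced product with the intronless transcript within each batch.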